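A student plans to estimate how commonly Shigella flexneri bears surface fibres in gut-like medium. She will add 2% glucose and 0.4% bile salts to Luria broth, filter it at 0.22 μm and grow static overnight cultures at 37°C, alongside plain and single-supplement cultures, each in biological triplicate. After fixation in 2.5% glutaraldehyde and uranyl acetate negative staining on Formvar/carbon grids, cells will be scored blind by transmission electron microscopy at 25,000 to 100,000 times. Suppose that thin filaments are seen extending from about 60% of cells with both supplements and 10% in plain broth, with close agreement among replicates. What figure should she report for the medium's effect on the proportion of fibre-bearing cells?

Negative staining surrounds a specimen with a thin layer of electron-dense uranium salt. Protein fibres exclude the stain, so they appear as pale lines of fairly constant width against a darker background. Glutaraldehyde helps preserve them, and magnifications of 25,000 to 100,000 times are sufficient to follow a filament a few nanometres wide back to the cell surface.

Could deposits from the stain or medium be counted as fibres? Uranyl acetate can precipitate, and bile salts can come out of solution as glucose fermentation acidifies a culture. To account for this result, however, the deposits would have to look like thin filaments and appear to emerge from about half of all the cells. Stain precipitates are typically dark grains, clumps or crystals, which are readily distinguished from pale filaments, and the same stain is used on every grid. Filtration removes particles present in the starting medium, while material that comes out of solution later would tend to lie across the support film as well as beside bacteria. What was scored here was filaments extending from cells, so precipitation is an unlikely explanation for so large a difference. Blind scoring and close agreement among independent cultures also make observer bias or one poor grid unlikely.

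She should therefore report **an increase of about 50 percentage points**, from about 10% of cells in plain broth to about 60% with glucose and bile salts. This is roughly a sixfold rise in the proportion bearing visible fibres. She should give the number of cells scored and the spread among the three cultures, treating each culture as one replicate. The single-supplement cultures will show whether either ingredient is sufficient or both are needed.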